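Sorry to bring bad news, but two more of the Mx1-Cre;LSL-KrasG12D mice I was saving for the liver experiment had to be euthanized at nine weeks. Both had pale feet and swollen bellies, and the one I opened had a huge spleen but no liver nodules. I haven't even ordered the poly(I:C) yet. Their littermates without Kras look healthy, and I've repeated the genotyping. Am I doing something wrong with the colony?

You're doing nothing wrong. This is almost certainly the myeloproliferative disease these mice develop even without poly(I:C). Endogenous interferon activates Mx1-Cre in blood stem cells, causing anemia and a huge spleen. A blood count, spleen histology and PCR for recombined Kras will confirm it.

Check the remaining double carriers now for pallor and enlarged spleens, and agree on endpoints with your veterinarian. Skip the poly(I:C), which would accelerate the disease.

For the liver experiment, give Cre-negative LSL-KrasG12D mice AAV8-TBG-Cre, typically 1 × 10^11 genome copies intravenously. You may already have suitable littermates. Alb-Cre also works if timing doesn't matter. Kras alone takes many months to produce liver tumors, so consider adding Trp53 loss if you need them sooner.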